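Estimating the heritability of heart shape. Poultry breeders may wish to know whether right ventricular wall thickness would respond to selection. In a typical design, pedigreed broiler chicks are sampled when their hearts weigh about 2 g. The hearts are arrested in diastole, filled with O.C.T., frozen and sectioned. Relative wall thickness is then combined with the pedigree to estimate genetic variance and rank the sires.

Reliable rankings require walls that survive freezing, since tears remove offspring from the analysis, possibly unevenly among families. Inject only half a predicted stroke volume into each ventricle: 0.0875 × M^1.05 mL, where M is heart mass in grams, or 0.18 mL at 2 g. This keeps the chambers distinct. A lifelike end-diastolic fill is roughly triple that amount, and even double can rupture the right wall as it freezes. The optimum is unknown, so confirm on surplus hearts that frozen walls stay whole, then hold the fraction constant across families.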